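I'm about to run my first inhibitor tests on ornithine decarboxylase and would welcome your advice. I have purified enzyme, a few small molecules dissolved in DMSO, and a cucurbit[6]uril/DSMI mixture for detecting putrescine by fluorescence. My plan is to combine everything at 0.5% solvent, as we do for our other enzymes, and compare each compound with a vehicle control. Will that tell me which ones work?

Keep DMSO to about 0.005% or less wherever you measure fluorescence. Either dissolve your compounds in water, or run reporter-free reactions, dilute timed aliquots at least 100-fold into the detection mixture and read without delay. Use standards to make sure the putrescine is still detectable.

The reason is that DMSO and DSMI compete for cucurbit[6]uril. Around 0.056% costs half the signal, and 0.5% costs roughly 90%, leaving inhibited reactions and vehicle controls almost equally dark. These thresholds are not widely confirmed, so check them by adding increasing DMSO to your reporter.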